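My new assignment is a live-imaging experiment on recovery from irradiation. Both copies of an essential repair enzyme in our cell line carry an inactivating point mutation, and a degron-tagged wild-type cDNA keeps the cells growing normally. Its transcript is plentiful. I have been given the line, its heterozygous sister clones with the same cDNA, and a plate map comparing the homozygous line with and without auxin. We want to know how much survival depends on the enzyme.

The dead enzyme is still made and can compete at damaged DNA. Plentiful transcript may supply enough good protein for growth yet too little after irradiation, so my auxin-free wells could be partial mutants, shrinking the apparent effect.

I will make auxin-free heterozygous clones the reference and pilot both genotypes, with and without auxin, for the entire movie, checking protein by blot. The rescued line counts as a control only if its damage signaling, injury, and survival match that reference. I am reasoning from sparse mouse evidence, so it might.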